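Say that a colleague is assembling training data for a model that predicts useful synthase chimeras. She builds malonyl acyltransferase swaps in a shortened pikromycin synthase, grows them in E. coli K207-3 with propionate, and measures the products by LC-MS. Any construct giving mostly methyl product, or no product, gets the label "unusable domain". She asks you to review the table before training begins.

Those negative labels should read "undetermined". In these cultures, scarce malonyl-CoA can leave a usable domain making mainly methyl product or nothing detectable, so the model could learn a host limitation as an enzyme defect. Supplying malonyl-CoA can move the ratio over a hundredfold.

She should integrate matC and matB for malonate uptake and activation. Since the response is not established for every domain, she should run each negative in triplicate on 20 mM propionate, with and without 20 mM disodium malonate. She should then relabel from the supplemented results, storing both titres, their molar ratio, the host and the feed.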